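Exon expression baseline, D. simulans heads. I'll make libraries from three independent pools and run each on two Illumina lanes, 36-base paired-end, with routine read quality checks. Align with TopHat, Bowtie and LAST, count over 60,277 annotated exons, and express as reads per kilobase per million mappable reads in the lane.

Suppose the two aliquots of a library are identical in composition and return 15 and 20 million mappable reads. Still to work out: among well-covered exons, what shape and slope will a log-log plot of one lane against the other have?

The plot will be a straight line of slope 1, lying on the identity line. Raw counts will be about 1.33 times higher in the deeper lane, which only shifts the log-log intercept, and dividing by mappable reads removes that shift.

Could an abundance-dependent lane bias bend the line? That would require a fragment's chance of being read to depend on how common its transcript is, and differently in each lane. Clusters form essentially independently, without the probe saturation of microarrays, and both aliquots share any library preparation bias, so one scaling factor is adequate. Scatter will be close to Poisson, roughly 14% between lanes at 100 reads per exon, narrowing as counts rise.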